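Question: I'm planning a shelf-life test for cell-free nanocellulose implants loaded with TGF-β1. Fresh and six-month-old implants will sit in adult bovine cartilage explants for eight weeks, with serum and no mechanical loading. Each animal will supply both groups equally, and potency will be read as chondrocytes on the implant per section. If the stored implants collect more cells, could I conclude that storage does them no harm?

Best answer: Most people would ask about donor differences, but sharing each animal between the groups takes care of those.

My concern is that your potency readout could also rise with something other than potency. Whenever a side property adds to a measurement, the group with more of it gets flattered. People comparing DNA vectors meet this when a brighter reporter gives more positive cells and is mistaken for better delivery, probably because faint cells now clear the background.

Your side property is the condition of the cartilage. During long culture its articular surface can erode, and that appears to be where most colonising cells escape. Active TGF-β1 can preserve the surface and lower the count. An implant that had lost its activity might therefore collect more cells, and you would approve a spoiled batch. For stored implants this is only a suspicion, and reports on the erosion link itself conflict.

So no, you couldn't conclude that from counts alone. Add implants without the factor, and fix some explants at the start. On every vertical section, have a blinded reader record both implant cells and surface erosion, from 0 for smooth to 3 for fully lost. Plot one against the other to see whether they rise together in your hands. If stored implants resemble the factor-free ones, with more cells and rougher surfaces than fresh implants, suspect lost activity. Extra cells count in their favour only when the surface is at least as well preserved.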